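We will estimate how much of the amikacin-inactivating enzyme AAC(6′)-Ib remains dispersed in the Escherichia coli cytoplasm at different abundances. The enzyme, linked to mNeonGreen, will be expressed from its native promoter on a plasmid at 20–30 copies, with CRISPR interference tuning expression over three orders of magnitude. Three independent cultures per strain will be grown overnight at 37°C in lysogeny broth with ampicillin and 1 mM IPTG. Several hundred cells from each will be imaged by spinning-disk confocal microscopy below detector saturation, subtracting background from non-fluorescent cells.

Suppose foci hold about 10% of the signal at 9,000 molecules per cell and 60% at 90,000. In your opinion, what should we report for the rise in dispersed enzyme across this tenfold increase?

The dispersed amount is the total multiplied by the fraction outside foci. At the lower abundance, this is 90% of 9,000, or 8,100 molecules per cell. At the higher abundance, it is 40% of 90,000, or 36,000. The ratio is about 4.4.

One possible concern is that mNeonGreen drives the clustering. In a cell of roughly one femtolitre, 90,000 molecules correspond to about 150 µM, which is high enough for weak interactions to matter. However, mNeonGreen is a monomeric, generally soluble protein, and it is unlikely by itself to put 60% of the signal into foci at this level. Fusion could shift the enzyme's solubility, so the result should be stated for the tagged protein. Whichever partner starts the clustering, enzyme attached to a clustered tag is still absent from the dispersed pool, and the arithmetic holds.

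A second concern is whether fluorescence divides between the pools in proportion to protein. Some aggregated molecules may be dark, and optical blur mixes signal from foci with that from nearby cytoplasm. If abundance is calibrated by fluorescence, dark aggregates would mainly cause the total and aggregated amounts to be underestimated, leaving the dispersed count largely intact. Overnight growth also allows ample time for maturation. As for blur, an error of five percentage points in the upper focus fraction would move the ratio only between about 3.9 and 5.0. To restore a tenfold rise, the true fraction would have to be 10% instead of 60%, which is implausible for unsaturated images.

The report should state that dispersed tagged enzyme rises about 4.4-fold, from roughly 8,100 to 36,000 molecules per cell, across the tenfold increase in total. The dispersed pool thus keeps growing, but less than proportionally, with about two thirds of the additional enzyme entering foci. Here, dispersed means outside optically resolvable foci.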